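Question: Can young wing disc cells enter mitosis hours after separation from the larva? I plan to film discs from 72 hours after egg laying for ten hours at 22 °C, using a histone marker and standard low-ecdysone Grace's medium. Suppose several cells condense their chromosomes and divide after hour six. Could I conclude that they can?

Best answer: Long culture cuts tissue off from the body's disposal of inhibitors, which can make its capacities look smaller than they are. In young discs, uncleared adenosine probably slows growth, hence the advice to add adenosine deaminase at about 8.3 ng/ml before interpreting a plateau.

That could happen in your dish, but it misleads only when a conclusion rests on how much growth occurs, or on its stopping. Yours rests on seeing any division at all. An inhibitor might reduce the number, but it cannot make the ones you film unreal.

So yes, you could. Use your standard medium, follow each cell from interphase through chromosome separation, and report the time since dissection.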